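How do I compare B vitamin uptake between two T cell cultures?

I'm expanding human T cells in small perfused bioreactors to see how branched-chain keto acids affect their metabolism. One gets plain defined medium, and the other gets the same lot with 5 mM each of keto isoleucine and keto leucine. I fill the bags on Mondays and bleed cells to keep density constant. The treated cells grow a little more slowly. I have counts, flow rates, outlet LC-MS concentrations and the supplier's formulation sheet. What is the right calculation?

Best answer: At steady state, use q = D × (Cin − Cout)/Xv, with D as total medium flow in vessel volumes per day and Xv as viable cell density. The inlet concentration Cin has to be measured for each culture, just like the outlet Cout.

The formulation sheet won't do, because keto isoleucine can lower riboflavin in freshly made medium with no cells present. Losing half or more is plausible near 10 mM, and keto leucine reportedly speeds its breakdown too. Support for that size is slim, so your mixture could behave differently.

Here is what I would do.

1. Next Monday, test riboflavin in both filled bags before connecting them. Include a labeled internal standard, or use standard addition, because a suppressed signal can resemble a real drop. Don't rely on finding breakdown products, which may not show up. Check pH, osmolality and both keto acids while you're there.
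2. Sample the bags through the week, and keep some of each medium without cells at culture temperature and lighting. Let those results decide how often you replace bags.
3. If the drop is larger than your assay noise, shield the bags from light and try dosing the keto acids at the last moment or through their own line. You could instead add riboflavin back or run an equally low control. Verify whichever you choose, since none is proven.
4. Calculate uptake from each culture's real inlet, and deduct chemical loss in the reactor. Suppose the sheet says 500 nM, the bag delivers 250 nM and the outlet reads 125 nM. You would report a drop of 375 nM when only 125 nM disappeared in the vessel.
5. See whether growth is still slower with riboflavin restored. Respiration needs flavin cofactors, so a shortage is a possible explanation, though not an established one.

Normal thiamine won't clear the medium of suspicion, since that vitamin stays about level even when it forms adducts. If riboflavin agrees between the media all week, carry on with your current preparation.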